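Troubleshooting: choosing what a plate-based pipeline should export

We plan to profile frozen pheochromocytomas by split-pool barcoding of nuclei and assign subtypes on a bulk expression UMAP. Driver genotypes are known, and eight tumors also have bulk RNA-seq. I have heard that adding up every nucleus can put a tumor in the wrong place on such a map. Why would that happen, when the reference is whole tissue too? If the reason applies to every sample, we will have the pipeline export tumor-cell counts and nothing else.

Cause: The immediate cause is known. An all-nuclei sum generally clusters with its matched bulk sample, but counts from normal nuclei sometimes pull it away, and summing only neoplastic nuclei brings it back. Why this works against a reference that also contains normal cells is less clear. One possibility is that nuclei preparations weight cell types differently from tissue RNA. Results also vary among laboratories, so base your choice on the eight pairs.

Procedure:

1. Label neoplastic nuclei by markers, and confirm them by inferred copy number.
2. Sum each tumor's counts over all nuclei and, separately, over neoplastic nuclei. Quantile-normalize both sets to the reference's target distribution.
3. Fit each reference gene against batch and driver genotype. Give zero weight to samples with unknown genotype or in the cluster with adrenal cortex admixture.
4. Within each new set, subtract each gene's offset, mean(expression − reference coefficient for that sample's genotype).
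5. Keep reference genes with no missing values and a coefficient of variation more than 3 median absolute deviations above the median. Fill genes absent from a new profile with the mean of its 15 nearest bulk samples by cosine distance.
6. Mean-center and project into the fixed reference with uwot's umap_transform. Suitable reference settings are n_neighbors = 15, min_dist = 0.1, n_epochs = 1000, metric = "cosine" and nn_method = "annoy".
7. Read provisional subtypes from the bulk neighbors. For the eight pairs, compare each version with the tumor's own bulk profile by subtype call and correlation.

Resolution: Have the pipeline export both sums. If one matches better across the eight tumors, classify the cohort with it, and if they tie, use either.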